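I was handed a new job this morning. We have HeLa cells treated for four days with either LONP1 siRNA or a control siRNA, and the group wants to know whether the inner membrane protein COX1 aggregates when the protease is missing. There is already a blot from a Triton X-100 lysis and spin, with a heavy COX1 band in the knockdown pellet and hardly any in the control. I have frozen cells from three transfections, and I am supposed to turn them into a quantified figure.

Before I repeat that blot, I need to think about what lands in the pellet. COX1 sits in a membrane, and after mild detergent alone it could sediment in material that is easily dispersed. Sonication before the spin can release much of such a pellet while aggregated matrix proteins stay insoluble. Three matching replicates would leave that possibility untouched, as would the clean control lane. So I need each lysate both with and without sonication.

I will extract the cells at 2 mg/mL protein in buffered saline with protease inhibitors and 1.5% dodecyl maltoside, for 30 minutes on ice. After saving input, I will divide each lysate and give one half eight 5-second pulses on ice, avoiding foam and warming. This has to happen in the detergent, since sonicating later in urea cannot change what has already sedimented.

Both halves then get 20,000 × g for 15 minutes at 4°C. I will keep the supernatants, wash the pellets twice with PBS, and shake each hard for an hour in its original lysate volume of buffered 8 M urea with 1% SDS. From equal volumes on the blot, I will calculate pellet/(pellet + supernatant) and check that the fractions add up to the input. Total COX1 gets its own panel, because it may drop too.

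How much power? CLPX should remain in the knockdown pellet while SOD2 and VDAC are extracted. The evidence for this behavior covers very few proteins, so I will add pulses until the COX1 share levels off with those controls intact.

If the excess survives, I can argue for aggregation. If it disappears while CLPX stays, I will write "detergent-insoluble but sonication-sensitive." That would not prove COX1 is folded, because loose aggregates might disperse as well, so both measurements belong in the figure.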